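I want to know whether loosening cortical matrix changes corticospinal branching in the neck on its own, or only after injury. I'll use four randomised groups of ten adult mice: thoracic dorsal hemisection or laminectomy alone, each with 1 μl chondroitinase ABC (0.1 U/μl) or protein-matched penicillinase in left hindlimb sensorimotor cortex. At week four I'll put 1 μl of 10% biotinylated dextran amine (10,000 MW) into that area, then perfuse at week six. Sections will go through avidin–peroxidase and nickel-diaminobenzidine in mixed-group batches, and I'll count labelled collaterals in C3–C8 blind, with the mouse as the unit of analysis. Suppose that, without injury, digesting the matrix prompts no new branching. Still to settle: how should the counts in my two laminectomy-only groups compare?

The nickel-diaminobenzidine deposit marks biotin, so a counted collateral is a branch that has filled with tracer from the injected cortex. The count depends on both the number of branches per axon and the number of axons labelled. Uninjured mice should give a low but real baseline, since some neurons within the injection site normally branch in the cervical cord. Endogenous biotin and peroxidase can add background, but this rarely resembles a continuous axon and should be shared by both groups.

One concern is that chondroitinase might kill corticospinal neurons or impair their tracer uptake, lowering the count without any change in branching. A 20% deficit would require roughly a fifth of the labelling to be lost beyond any loss in controls. That is unlikely. The enzyme cleaves extracellular sugar chains and is generally well tolerated at this sort of dose, while needle damage, volume and foreign protein are matched by penicillinase. Four weeks also allow acute inflammation to subside, and dextran uptake has no known requirement for chondroitin sulphate.

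The opposite concern is that a matrix still partly depleted at week four could let tracer spread into forelimb cortex, whose axons branch heavily in the neck. However, the spread of a 1 μl injection depends largely on placement and pressure-driven flow, which the groups share, and a 10,000 MW dextran already moves fairly freely through intact matrix. Any added spread should be small beside the variation between injections. Injection-site outlines and labelled axon counts above C3 would reveal a meaningful imbalance in either direction.

If digestion prompts no new branching, the two laminectomy-only groups should therefore have about the same nonzero collateral counts, with a ratio near one, whether raw or normalised to labelled axons. They provide a sound baseline for testing whether the enzyme has an effect only after hemisection.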